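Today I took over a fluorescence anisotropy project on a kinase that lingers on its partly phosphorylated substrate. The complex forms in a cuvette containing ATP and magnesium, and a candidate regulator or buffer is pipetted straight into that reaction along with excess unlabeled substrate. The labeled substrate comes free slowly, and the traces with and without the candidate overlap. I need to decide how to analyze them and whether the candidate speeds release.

I should fit the decays as usual and compare their rate constants with confidence intervals. I would hesitate if the complex had been washed, because losing bound ADP lets ATP bypass regulated exchange and can conceal a regulator's effect. Then I would preload ADP and Mg²⁺. Here the complex stays in its original reaction mixture, so nothing has stripped its nucleotide and no reloading is needed. If the rates agree, I will report no detectable acceleration under these conditions and state how large an effect the uncertainty allows.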